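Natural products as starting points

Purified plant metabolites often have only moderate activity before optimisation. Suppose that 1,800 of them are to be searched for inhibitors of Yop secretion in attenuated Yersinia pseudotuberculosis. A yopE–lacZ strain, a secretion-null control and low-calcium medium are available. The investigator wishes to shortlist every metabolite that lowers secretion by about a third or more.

A shortlist drawn from lacZ activity could omit the very compounds sought. Promoter activity reflects secretion through feedback that apparently engages only at about 70% inhibition or above. Halving export may leave transcription intact, in which case neither a gentler cutoff nor qPCR will help. Because this threshold comes from limited evidence, check it by comparing reporter output with secretion gels over a range of inhibitor doses, including a partial inhibitor.

Unless the two agree at modest inhibition, test all 1,800 metabolites for export of a YopM–β-lactamase fusion. Grow cells in low calcium at 26 °C, then expose 25 µl portions to about 50 µM compound for two hours at 37 °C. Pellet the cells and react 10 µl of supernatant with 10 µl of 500 µg/ml nitrocefin for 30 minutes. From absorbance at 490 nm, corrected for cell density, inhibition equals 1 − (A_compound − A_null)/(A_vehicle − A_null).

Shortlist reductions that repeatedly exceed assay noise, regardless of lacZ activity. After eliminating toxicity and β-lactamase inhibition, confirm them on gels of native Yops.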